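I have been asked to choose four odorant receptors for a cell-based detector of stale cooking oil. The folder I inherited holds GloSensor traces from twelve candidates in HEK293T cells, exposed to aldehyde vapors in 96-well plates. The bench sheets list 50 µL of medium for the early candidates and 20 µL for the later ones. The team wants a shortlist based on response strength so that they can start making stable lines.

My shortlist depends on these peaks being comparable, and they are not. I might have expected the later candidates to benefit from quicker vapor delivery, but shallow medium actually depresses the response, by something like threefold at 20 µL. I could end up discarding our best receptor. Multiplying by three will not rescue the ranking, because that rough figure has little evidence behind it and may not fit our setup.

I need all twelve rerun together at one volume.

1. I will load the cells for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent.
2. I will leave exactly 50 µL in each well, blanks included. This is the step that protects the ranking.
3. I will seat a 7 mm cotton ball above the liquid and let the plate settle in the reader for 20 minutes.
4. I will wet the cotton with 150 µL of aqueous odorant, initially 100 µM, and read every five seconds for an hour.
5. Some cotton will receive forskolin instead. It is nonvolatile, so a response would warn me of liquid getting through.
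6. I will subtract each receptor's unstimulated trace point by point and rank the peaks across at least three independent experiments. I will also examine baselines, since faint ones exaggerate fold changes.

Before we fix the detector's design, I want a volume series in 10 µL steps, extending beyond 50 µL where the cotton allows. I will scale each blank-corrected peak to the one at 50 µL. Parallel wells will get forskolin directly, at a constant final concentration. A matching decline there would point toward the cells or reporter, though it would not distinguish drying from substrate loss.

If the detector uses brief puffs or a humidified housing, it will need a separate series. The stable lines should wait for the new ranking.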